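An immunologist would naturally assume that two equally bright wells of macrophages are making equal amounts of the oxidants being measured. But if cells in one well burst during stimulation, they stop contributing, and a stronger response is concealed. Any measurement that needs cells to hold on to their contents can overlook those that suffer most.

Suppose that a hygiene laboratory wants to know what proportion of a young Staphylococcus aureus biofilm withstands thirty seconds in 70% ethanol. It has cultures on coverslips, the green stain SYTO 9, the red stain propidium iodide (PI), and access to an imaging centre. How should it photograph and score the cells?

Here, too, the evidence of harm lies in contents that harm can release. PI enters leaky bacteria and lights up their nucleic acids, so an emptied bacterium, like a burst macrophage, would go unreported. The disinfectant would get too little credit.

The bacteria add a complication. SYTO 9 also clings to their outline, where PI cannot oust it, and an ordinary widefield microscope smears that ring into a seemingly living dot. Such pictures give an upper limit on survival and a lower limit on damage, assuming little PI staining outside cells.

The effect isn't seen consistently across laboratories, so check for it with structured illumination microscopy, which separates outline from interior. Sort cells into solid green, red inside, and hollow green. Report only the first group as intact, out of all three, and confirm survival by growing colonies.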